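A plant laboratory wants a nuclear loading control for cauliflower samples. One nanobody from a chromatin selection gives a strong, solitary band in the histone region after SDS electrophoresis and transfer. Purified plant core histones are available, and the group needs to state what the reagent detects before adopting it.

Electrophoresis sorts chains by mobility, so similarly sized histones can land together. Washing removes SDS, which probably lets overlapping partners reassemble. The band may therefore report a complex, which lanes containing one histone cannot supply.

It follows that H2A plus H2B and H3 plus H4 belong beside the individual proteins, with each histone's quantity and the blotting conditions held constant. Signal unique to a pair implies partner dependence. Two predictions then need checking: overlaying a blotted subunit with its soluble partner should restore binding, and ELISA should detect the complex but neither component.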